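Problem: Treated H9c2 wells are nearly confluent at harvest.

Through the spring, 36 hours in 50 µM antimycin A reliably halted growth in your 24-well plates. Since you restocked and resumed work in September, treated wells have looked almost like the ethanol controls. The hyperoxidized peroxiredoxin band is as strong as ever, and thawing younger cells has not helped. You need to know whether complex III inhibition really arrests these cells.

Likely cause: Check whether the antimycin lot changed. This reagent is a fermentation mixture, and one lot can cause an arrest that others do not, even with matching hyperoxidation. Raising the dose until arrest returns could simply bring out additional activities.

What to do:

1. Run any remaining spring material beside two other lots and vehicle in each experiment, covering at least two suppliers. This comparison matters most.
2. Use one serum batch and a range of doses. Seed sparsely enough that controls remain subconfluent.
3. Confirm by oxygen consumption that respiration stays blocked until harvest.
4. Measure EdU incorporation and count nuclei. Compare doublings, log2(final count/initial count), with vehicle separately for each lot.
5. Probe ATF4, CHOP and HO-1 on a shared blot. Unusually strong induction by one lot is a warning, though there is no validated cutoff.

Interpretation: If cells divide under any lot that keeps respiration blocked, complex III inhibition alone does not explain the spring result. Report the disagreement with lot numbers. Its chemical basis, and how often it occurs, remain unknown.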